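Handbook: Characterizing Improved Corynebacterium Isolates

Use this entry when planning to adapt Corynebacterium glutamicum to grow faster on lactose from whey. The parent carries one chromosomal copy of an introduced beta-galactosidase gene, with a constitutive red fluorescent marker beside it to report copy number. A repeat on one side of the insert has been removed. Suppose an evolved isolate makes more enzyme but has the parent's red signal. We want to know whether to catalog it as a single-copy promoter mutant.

The catalog entry requires a direct count of the enzyme gene and a promoter sequence. In E. coli selected for higher galK expression, the selected gene amplifies in some clones while an adjacent marker stays unchanged, even after a flanking repeat is deleted. Whether our Corynebacterium insert does this is unsettled, so treat it as possible.

1. Streak the candidate population and pick one high-expression colony and one parent-like sibling. The sibling provides a comparison with the same culture history.

2. Grow both overnight in the lactose evolution medium and extract genomic DNA. Duplications are unstable, so selection should continue until harvest. Prepare parental DNA as the single-copy standard.

3. Choose qPCR primers inside the beta-galactosidase gene. This choice matters most, because a neighbor gains copies only when it lies within the duplicated segment. Choose a reference gene far enough away to lie outside that segment.

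4. Run a genomic DNA dilution series with both primer pairs. Plot Ct against log10 input and calculate E = 10^(−1/slope), since unequal efficiencies distort the copy estimate.

5. Run three technical replicates per gene for the candidate, sibling and parent, so that pipetting scatter is visible.

6. Subtract the isolate's mean Ct from the parent's to obtain ΔCt for each gene. Calculate the Pfaffl ratio, E_target^ΔCt_target / E_ref^ΔCt_ref. This measures dosage however the copies formed.

7. Sequence the promoter. This catches false promoter calls, although alone it leaves isolates with parental promoters unexplained.

8. Score dosage above the sibling and parent as amplification, and retest all isolates with that phenotype, since the marker has missed at least one. Where dosage and promoter are both parental, look farther upstream or for changes acting in trans.

9. Catalog the isolate as a single-copy promoter mutant only when its ratio is about one and its promoter differs from the parent's.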